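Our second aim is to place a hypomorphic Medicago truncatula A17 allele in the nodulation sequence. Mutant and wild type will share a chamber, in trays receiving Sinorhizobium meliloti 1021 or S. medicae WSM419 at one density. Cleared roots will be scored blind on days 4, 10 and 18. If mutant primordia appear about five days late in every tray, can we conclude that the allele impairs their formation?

Claims like this can owe more to a standard stock than to the mutation. Bacillus WB800, for instance, can test positive for a plasmid it never received, because its chromosome holds leftover vector sequences. The corresponding concern here is that 1021, a less effective partner, can push a weak allele's apparent failure earlier.

For that to explain the result, the delay would have to ease with a highly compatible partner. WSM419 is such a partner, and the supposed delay is just as long in its trays. The straightforward reading would therefore stand. I request no additions, and the authors could report that the allele delays primordium formation under the conditions tested.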